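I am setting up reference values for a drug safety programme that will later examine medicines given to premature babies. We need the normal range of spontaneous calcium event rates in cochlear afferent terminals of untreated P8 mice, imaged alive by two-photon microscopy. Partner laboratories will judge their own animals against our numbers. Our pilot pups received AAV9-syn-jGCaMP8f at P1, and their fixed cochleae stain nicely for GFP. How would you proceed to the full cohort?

Switch to Snap25-GCaMP6s mice before collecting the reference cohort. Staining shows that indicator is present, but a live terminal can still be too faint to reveal small transients. With your injection, the apparent normal rate could be around ten times too low, making healthy transgenic animals elsewhere seem hyperactive. Restricting analysis to labelled terminals will not recover those events. Poor expression is the suspected cause, on limited evidence, so image your remaining injected pups alongside the first transgenics and see whether event counts track resting fluorescence.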